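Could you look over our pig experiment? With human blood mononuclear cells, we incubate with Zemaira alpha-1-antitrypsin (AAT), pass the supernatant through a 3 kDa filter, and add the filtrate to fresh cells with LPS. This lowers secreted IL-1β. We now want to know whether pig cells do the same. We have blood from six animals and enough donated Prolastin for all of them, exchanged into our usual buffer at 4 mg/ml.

Changing products could create a false species difference. In human cells, suppression tracks the free thiol on AAT's Cys232. Zemaira is purified with a reducing step and is thiol-rich, whereas Prolastin is thiol-poor. Buffer exchange does not uncap the cysteine, so expect little or no effect from Prolastin even in your human cultures. Reports favoring oxidized AAT concern ATP-triggered release, where the ranking is reversed.

Run a fluorimetric thiol assay on both lots after buffer exchange. Subtract the blank and divide by protein molarity, about 77 µM at 4 mg/ml, to get thiols per molecule.

Then use one thiol-rich lot for both species side by side, with Prolastin as a comparator. Treat cells for 30 minutes without serum, filter, and measure filtrate thiols immediately. Culture fresh cells in the filtrates with 1 µg/ml LPS for six hours and assay IL-1β with species-matched kits. Include untreated-cell, oxidized-AAT and cell-free AAT filtrates.

The human evidence is thin and may not extend to pigs, so let a pig pilot determine your animal numbers.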